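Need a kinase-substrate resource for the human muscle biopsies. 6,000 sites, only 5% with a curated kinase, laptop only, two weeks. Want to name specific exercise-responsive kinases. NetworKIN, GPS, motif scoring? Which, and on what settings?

I'd use motif scoring with the Kinase Library, alongside KSEA on your roughly 300 curated sites. It covers about 300 serine/threonine kinases and runs in a browser or on a laptop.

Keep sites with localisation probability of at least 0.75 and export windows of seven residues either side. Compare exercise with rest, paired by participant if possible. Assign each site its top 15 kinases by percentile, then test rising and falling sites separately against your unchanged sites. Start with a site FDR of 0.05, report kinases at an FDR below 0.1, and check that they survive using the top 10. If few sites change, use the ranked enrichment option.

For KSEA, use PhosphoSitePlus or OmniPath's curated entries and require five substrates per kinase. Expect AMPK, PKA, CaMKII and p38 or ERK, with mTORC1 signalling after resistance exercise.

Motifs rarely separate close relatives, so name an individual kinase only when curated substrates or a regulatory site agree and it is expressed in muscle. Otherwise, name the family. ACC2 S222 (often labelled S221) is a useful check for AMPK.

NetworKIN adds interaction context but covers fewer kinases, so use it as a second opinion. GPS is mainly worthwhile for a kinase the others lack, on its high threshold for serine/threonine kinases. If you need GPS 5.0 for a tyrosine kinase, start on low and check overlap between substrate sets, because stricter cutoffs tend to make those sets more alike.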